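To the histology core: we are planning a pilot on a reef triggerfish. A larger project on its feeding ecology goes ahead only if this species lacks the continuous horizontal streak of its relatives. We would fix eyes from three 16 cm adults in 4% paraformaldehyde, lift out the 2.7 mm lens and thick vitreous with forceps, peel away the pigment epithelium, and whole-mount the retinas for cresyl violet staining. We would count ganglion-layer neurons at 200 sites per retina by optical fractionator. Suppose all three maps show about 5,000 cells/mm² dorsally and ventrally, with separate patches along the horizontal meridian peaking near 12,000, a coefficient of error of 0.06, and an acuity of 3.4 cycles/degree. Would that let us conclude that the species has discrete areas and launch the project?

The project rests on an absence, so we should ask whether a retina with a continuous streak could give us these same maps.

Displaced amacrine cells will be included in our counts, but they would mainly inflate densities and soften contrast, and are an unlikely source of repeated breaks. Uniform shrinkage would rescale the map without dividing it. The coefficient of error sounds reassuring, but it describes the precision of the total count and says little about the shape between peaks. The acuity does not help either. With a typical focal length of 2.55 lens radii, we get about 0.06 mm per degree, and 12,000 cells/mm² gives roughly 3.3 cycles/degree. That agrees because it comes from the same peak count, and it tells us nothing about the gaps.

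Sampling is harder to dismiss. If we assume a hemispherical retina with a radius near 3.4 mm, we have about 73 mm², so 200 sites lie about 0.6 mm apart. A narrow streak crossing that grid obliquely could be hit and missed in turn, and contoured as a string of patches. Matching patch positions in three fish would weaken that explanation, but merely finding patches in each would not.

Then we have the dissection. The ganglion cell layer lies just beneath the vitreous, so pulling thick vitreous away with forceps could strip cells, while leaving it behind could block the stain. Either would produce local low counts, and the same handling could repeat them in every fish. We do not know that this will happen, but patches lined up exactly where the relatives have a streak are what a damaged or undersampled streak could look like. Everything turns on whether the gaps are real.

So I am confident that these maps alone would not justify launching, although discrete areas remain possible. We should count contiguous fields across the meridian, through both patches and gaps, and section the fellow eyes with the vitreous left in place to count the same regions. We launch only if both show density falling towards background between the patches in an intact ganglion cell layer.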